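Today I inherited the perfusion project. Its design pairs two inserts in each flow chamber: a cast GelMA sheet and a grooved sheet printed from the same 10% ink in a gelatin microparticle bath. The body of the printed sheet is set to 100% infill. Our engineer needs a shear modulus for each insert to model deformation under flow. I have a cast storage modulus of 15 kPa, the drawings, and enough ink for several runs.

A cast modulus describes an ink made up in one particular way, and the same GelMA printed among gelatin particles can be more than an order of magnitude softer. The likely reason is that particles mix into the gel and leave holes on warming, although dilution and weaker curing may play a part. None of that appears in my drawings or the infill setting.

I therefore cannot give both inserts 15 kPa. Even 5 kPa, from the usual small corrections, would make the grooved sheet look much too resistant to flow. I will divide by 15–20 and send 0.75–1 kPa as an order-of-magnitude placeholder, asking the engineer to try lower values too. The basis for that divisor is slim, so I need measurements of my own.

First, I will print flat coupons about 1 mm thick, so that grooves do not confuse the reading, and cast companions from the same ink. I want three separate runs with the pressure written down. Prints scatter more than castings, and the model should carry that scatter.

Next, I will melt off the support and punch 8 mm discs. Both sets will go between parallel plates faced with sandpaper, at 37 °C, 0.1 rad/s and 1% strain.

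Then I will soak spare discs for a day at 37 °C in the culture medium we perfuse, avoiding phosphate-buffered saline because it can inflate swelling. Wet weight divided by freeze-dried weight gives the swelling ratio. If the prints swell twice as much, that fits a large loss. I must resist squaring that two and claiming a mere fourfold drop.

Finally, I will swap the placeholder for measured values and repeat the comparison whenever the bath, lot or supplier changes. Once cells are growing inside, I will retest within the week for further softening, remembering that these bulk numbers may not describe a cell's immediate surroundings.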